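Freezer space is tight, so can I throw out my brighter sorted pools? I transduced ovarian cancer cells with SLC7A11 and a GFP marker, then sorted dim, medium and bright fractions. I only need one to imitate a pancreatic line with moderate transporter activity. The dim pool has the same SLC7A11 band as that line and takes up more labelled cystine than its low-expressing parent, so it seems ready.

Accepted answer: Keep them, because a brighter pool may be your match. Beating the parent does not mean reaching the pancreatic line. Band for band, transduced SLC7A11 tends to underperform, even when modestly expressed, probably because it must win its trafficking partner SLC3A2 from other transporters. Repeat the uptake assay with all three pools, the parent and the pancreatic line together, unstressed and within the linear range. Retain whichever pool matches the pancreatic counts per cell after background subtraction. Support for this pattern is thin, so let that comparison decide.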